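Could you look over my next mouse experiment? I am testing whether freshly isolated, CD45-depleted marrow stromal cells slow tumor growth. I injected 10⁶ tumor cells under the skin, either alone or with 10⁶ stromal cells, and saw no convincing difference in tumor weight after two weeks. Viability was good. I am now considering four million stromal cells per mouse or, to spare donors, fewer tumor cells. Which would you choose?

I would cut the stroma tenfold before changing anything else. Suppression by these cells can fade as you add more, from clear at a stromal-to-tumor ratio of 0.1, to slight at 1, to undetectable at 2. Both of your options raise the ratio, so both could bury a real effect.

1. Keep 10⁶ tumor cells and your present isolation procedure.
2. Give groups of about twelve mice 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. Consider adding 3 × 10⁴, since the optimum may lie lower.
3. Weigh the tumors at about two weeks, with 10⁵ versus no stroma as your primary comparison.
4. Repeat the best dose independently, adding a group given the same number of CD45-positive cells to check specificity.

The reason for the decline is unproven, and laboratories do not all get the same outcome, so treat this series as your own test of the pattern. If every group resembles the controls, report that you found no suppression at those particular doses.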